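How do we know that something counted once is really one thing?

Analysts sort neural responses into clusters to learn how many features of a task the brain encodes. The best-scoring answer tends to be too small. One probable reason is that correlated features produce overlapping clusters, which are treated as one.

Physiologists use tiny spontaneous potentials to define the effect of one synaptic vesicle. At hyperexcitable fly synapses, this standard is too large, probably because vesicles discharge together. The mechanisms differ, but in each case an unresolved group has been accepted as an individual.

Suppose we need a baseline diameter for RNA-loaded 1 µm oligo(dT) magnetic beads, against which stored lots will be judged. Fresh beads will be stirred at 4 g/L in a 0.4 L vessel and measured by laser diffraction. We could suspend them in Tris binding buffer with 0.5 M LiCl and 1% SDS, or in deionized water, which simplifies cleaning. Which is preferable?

A baseline is meant to describe one unit, so hidden grouping would distort every later comparison. Diffraction merges touching beads much as the analysis merges overlapping responses, and the resulting diameter would be an inflated standard, like the spontaneous potential. A lot that had clumped in storage could then pass as normal. As at the synapse, we need conditions in which units occur singly, and those depend on the material.

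For these beads, choose the buffer. Although salt screens repulsion, the median there stays at 1.1–1.2 µm, probably because SDS adsorbs to the surface. In water it climbs to around 6 µm at this concentration, mostly within five minutes and despite vigorous stirring. Probe-sonicate the buffered suspension for one minute at about 50 kW/m³, measure straight away and at five-minute intervals, and adopt the baseline once it is steady and microscopy shows individual beads.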